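Dear student,

A surface chemist who has verified a carbon coating naturally assumes that droplets added later rest on carbon. But enough ionic liquid can shift a thin evaporated film and uncover the support, so the droplet shapes describe the wrong material.

Filter makers place similar trust in freshly layered molybdenum disulfide coatings. Put straight into water without brief drying, these can peel, probably because they haven't settled closely against their backing. Each surface is sound when made and altered when used. Now to your plan.

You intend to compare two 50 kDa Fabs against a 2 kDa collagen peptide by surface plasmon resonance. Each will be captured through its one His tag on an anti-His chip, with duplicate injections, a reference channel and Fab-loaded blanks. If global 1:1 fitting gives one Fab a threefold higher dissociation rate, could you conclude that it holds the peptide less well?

You too would be checking a layer at loading and trusting it afterwards, although a modest grip can give way under new conditions. Your Fab is the coating, its tag the adhesion, and the peptide solution the arriving liquid. Since a Fab outweighs a peptide twenty-five times, a little shedding could make a good binder look poor.

Antigen binding can itself apparently dislodge Fab captured this way. The mechanism is unproven, but blanks without antigen cannot correct the loss. Before ranking, look for sagging association or negative tails that deepen with concentration. If you find them, and reference binding isn't responsible, fit the phases separately. Stop association before the sag, and let dissociation decay to a free offset. Some bias may survive, so shift the fitting windows, and repeat with biotin capture if the estimates move.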